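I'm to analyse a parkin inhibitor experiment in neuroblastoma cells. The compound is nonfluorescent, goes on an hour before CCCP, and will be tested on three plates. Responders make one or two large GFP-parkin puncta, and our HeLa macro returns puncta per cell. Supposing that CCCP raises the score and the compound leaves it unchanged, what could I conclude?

Compound fluorescence is the obvious concern, but this one has none. What bothers me is tallying things that are themselves collections. A collection can lose much of its content and remain one collection. Clustering of neural responses has a related weakness: keeping only the best-scoring match between clusters and task variables can yield too few encoded variables, probably partly because similar groups blend together.

My puncta are blended groups of mitochondria, so I might declare the compound inactive when each simply holds less parkin. Unchanged counts would leave the question open. The CCCP response wouldn't prove that I could detect partial inhibition.

I'll commit now to total punctum area per cell and mean punctum intensity divided by that of the remaining cytoplasm, reporting punctum-free cells too. If both measures fall, with cell number and mitochondrial clustering unchanged, I can argue for reduced recruitment at that time point.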